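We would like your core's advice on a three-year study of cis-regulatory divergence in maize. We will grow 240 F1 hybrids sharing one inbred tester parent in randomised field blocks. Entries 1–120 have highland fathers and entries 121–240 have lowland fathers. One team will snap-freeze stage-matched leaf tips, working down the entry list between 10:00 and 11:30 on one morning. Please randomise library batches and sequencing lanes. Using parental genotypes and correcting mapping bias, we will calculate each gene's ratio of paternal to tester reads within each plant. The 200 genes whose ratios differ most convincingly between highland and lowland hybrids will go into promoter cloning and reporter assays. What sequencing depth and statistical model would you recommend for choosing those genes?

Before picking a depth, I want to see what could put a gene in your top 200 wrongly. Mapping bias is corrected, field position is randomised, and we will randomise libraries and lanes. That leaves harvest order: highland hybrids are frozen from about 10:00 to 10:45, and lowland hybrids afterwards.

At first that looks harmless. Both alleles share a nucleus, so if the advancing morning doubles a gene's expression, the ratio stays put. But that only holds if both alleles respond equally, and cis variants can alter responses to light, heat, water status or the clock. Suppose the tester carries an unusual promoter that ramps up more steeply through the morning. The paternal to tester ratio then falls with time in every hybrid, and your groups differ consistently even if all the fathers have identical alleles.

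Is a 45-minute average gap enough? From general plant physiology, many leaf transcripts change appreciably that fast. Most ratios will probably be unaffected, but you are selecting the most consistent differences among thousands of genes, which could enrich for these artefacts. I cannot say how many there would be. Adjusting for time afterwards would cost considerable precision because time and ancestry are so strongly correlated, and deeper sequencing would only sharpen the false signal.

As for depth, only reads covering distinguishing variants count. With 120 hybrids per group, a few dozen informative reads per gene per plant should generally suffice, and about 30 million paired 150-base reads per sample should provide that for moderately expressed, polymorphic genes. Ratios will vary among fathers beyond counting noise, so a plain binomial model would be overconfident.

I would therefore use about 30 million read pairs and a beta-binomial mixed model of paternal versus tester counts, with ancestry, block, harvest time and paternal relatedness. Rank genes passing a 5% false discovery rate by shrunken ancestry effect. The change I am surest of comes before any sequencing: harvest block by block, alternating highland and lowland entries in randomised pairs, and record when each tip is frozen.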